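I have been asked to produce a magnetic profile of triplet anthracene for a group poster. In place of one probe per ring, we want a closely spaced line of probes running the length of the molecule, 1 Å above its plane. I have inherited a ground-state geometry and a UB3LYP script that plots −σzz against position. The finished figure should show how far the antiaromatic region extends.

First I need to replace the wavefunction with triplet-optimized CASSCF-GIAO, using fourteen π electrons in fourteen orbitals and 6-311G(d). Extra probes cannot cure a bias that they all inherit. Above the ring centers my curve is simply NICS(1)zz, which UB3LYP makes roughly 10–30 ppm too positive relative to CASSCF in small acene triplets. That could spread apparent antiaromaticity over nonaromatic end rings, even with ⟨S²⟩ almost exactly 2.

I will verify the state by symmetry and leading configurations, then plot only the orbital contribution. Ring centers within a few ppm of zero get marked nonaromatic, provided that isotropic NICS(0) and NICS(1) are small too.

If Dalton will not fit our allocation, I will overlay UHF and UB3LYP curves from the same geometry and basis, because UHF tends to miss in the opposite direction. Agreement earns a label, while modest values on either side of zero mean probably nonaromatic. I must not present the gap as a strict error band, or slide the old curve down by a constant.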